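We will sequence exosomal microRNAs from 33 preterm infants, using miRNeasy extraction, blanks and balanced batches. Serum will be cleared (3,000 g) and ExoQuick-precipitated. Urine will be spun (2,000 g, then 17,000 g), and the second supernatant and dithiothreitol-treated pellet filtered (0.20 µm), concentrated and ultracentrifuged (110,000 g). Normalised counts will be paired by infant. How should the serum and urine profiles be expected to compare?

Both preparations collect small extracellular vesicles, but from different sources. Serum vesicles come largely from blood cells, platelets and endothelium, with contributions from organs such as the liver. Urinary vesicles come mainly from kidney and urinary tract epithelium, because circulating vesicles do not readily cross the glomerular filter. Dithiothreitol releases those trapped in uromodulin.

Could cell debris dominate instead? The serum spin removes cells and large fragments, and the urine is spun twice and filtered before ultracentrifugation. Some small membrane fragments will remain, but they come from much the same cells as the vesicles and are unlikely to erase or create the contrast between fluids.

We therefore expect overlapping but clearly distinct profiles, with samples clustering by fluid more than by infant. Many abundant microRNAs, including the let-7 family and miR-21, should appear in both. Serum should be relatively rich in miR-451a, miR-486-5p, miR-16 and miR-122, while urine should favour miR-10a, miR-10b and the miR-30 and miR-200 families. Urine will probably yield less RNA and fewer detectable microRNAs. Overall abundances should correlate positively, but an infant's serum level of a given microRNA will usually predict its urinary level poorly.

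We will report paired differences in relative abundance between exosome-enriched preparations, since isolation differs by fluid and ExoQuick also collects protein-bound and lipoprotein-bound microRNA. The two fluids should be read as complementary sources, each needing its own baseline.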